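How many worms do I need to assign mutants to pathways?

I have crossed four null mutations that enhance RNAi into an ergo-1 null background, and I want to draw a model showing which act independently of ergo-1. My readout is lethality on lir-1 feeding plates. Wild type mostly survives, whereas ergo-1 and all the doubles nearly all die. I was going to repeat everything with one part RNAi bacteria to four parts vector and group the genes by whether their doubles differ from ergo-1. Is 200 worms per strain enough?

Settle the dose first. Near-total lethality can sit just above a steep threshold, so at 20% RNAi everything might survive, falsely suggesting one shared pathway however many worms you count. Even replacing a third of the culture can nearly abolish a phenotype. Evidence for that is limited, so check ergo-1 on density-matched mixtures of 100%, 85%, 75%, 67% and 50%, going lower only if lethality stays high. Take the strongest giving about 5–20% lethality and calculate your sample size from that baseline. Doubles exceeding both parents on the same plate batch support independence.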